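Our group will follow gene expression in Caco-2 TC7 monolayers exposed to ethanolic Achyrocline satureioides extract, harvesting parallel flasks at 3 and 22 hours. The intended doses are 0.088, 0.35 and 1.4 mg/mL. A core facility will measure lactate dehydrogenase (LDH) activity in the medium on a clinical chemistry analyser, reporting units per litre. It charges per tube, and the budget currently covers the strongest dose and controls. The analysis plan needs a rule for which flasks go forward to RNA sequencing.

Eligibility will be decided from a complete dose series at each harvest time, and the budget will be raised to cover it. In these cells, this extract causes heavy leakage at intermediate doses even when a high dose resembles untreated medium. Leakage starts roughly fourfold lower at 22 hours than at 3, so neither the strongest dose nor the early harvest can stand for the rest.

**Samples.** We will submit twofold doses spanning 0.011–2.8 mg/mL, prepared with constant ethanol in phenol red-free medium, plus medium-only, vehicle and full-lysis controls.

**Assay validity.** A fixed quantity of lysate will be submitted with each dilution and with vehicle. If extract reduces the reported activity, dye exclusion will become the membrane endpoint. Precipitation will be reported as 100 × (before − after) / before, using cell-free absorbance at 370 nm and a 4-minute low-speed spin.

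**Calculation.** Activities will be converted to 100 × (treated − vehicle) / (lysis − vehicle).

**Selection.** The lowest dose exceeding 10% disqualifies itself and all higher doses at that time. If no dose remains, the series will be extended downward. We will sequence only flasks given tested doses below that boundary whose own medium also passes.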